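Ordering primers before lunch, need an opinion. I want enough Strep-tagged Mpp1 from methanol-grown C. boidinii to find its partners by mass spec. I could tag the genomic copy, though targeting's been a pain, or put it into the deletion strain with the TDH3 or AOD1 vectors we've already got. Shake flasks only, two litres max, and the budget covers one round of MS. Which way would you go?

I'd put tagged MPP1 into the deletion strain under its own promoter, since overexpression could fill your one MS run with false partners. Order primers to replace either vector's promoter with MPP1 plus about 1.5 kb upstream, adding a linker and C-terminal Twin-Strep tag.

Check that it restores methanol growth, then blot a 100 mL pilot pulldown. Move the tag if rescue fails, and pool frozen harvests if yield is too low. TDH3 gives less Mpp1 on methanol than the induced native promoter, and one copy is unlikely to restore growth. AOD1 risks heavy overexpression and itself depends on Mpp1.

Two litres should cover three tagged and three untagged 300 mL cultures in baffled 2 L flasks. Harvest after 4 to 8 hours on methanol, grind frozen, and add nuclease to release chromatin-bound complexes and avidin to block biotinylated proteins.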